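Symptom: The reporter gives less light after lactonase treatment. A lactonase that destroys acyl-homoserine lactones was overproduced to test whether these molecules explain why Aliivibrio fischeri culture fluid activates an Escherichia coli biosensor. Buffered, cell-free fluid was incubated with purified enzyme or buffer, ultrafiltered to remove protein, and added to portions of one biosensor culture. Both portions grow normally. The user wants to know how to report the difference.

The likely cause is that the enzyme destroyed the inducer, as intended.

Dimming can mislead when reporter cells themselves overproduce an enzyme that consumes one of their own intermediates. That can depress output generally, even with normal growth, and calls for full dose-response comparisons with control inducers. In this assay, the enzyme was filtered out before the fluid met the biosensor, and both samples were read by the same culture. The ordinary comparison is valid.

1. Subtract medium blanks and divide luminescence by OD.
2. Subtract the value for biosensor given no inducer.
3. Divide the treated value by its buffer-treated partner.
4. Repeat with independent batches of fluid, and report the mean ratio with a confidence interval.

If the ratio is clearly below one, report lactonase-sensitive inducing activity, consistent with acyl-homoserine lactones. No additional strains are needed. Experience with enzyme-based depletion differs among laboratories, so check your enzyme batch on a known standard. Use a standard curve if you also want to convert lost light into lost inducer.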